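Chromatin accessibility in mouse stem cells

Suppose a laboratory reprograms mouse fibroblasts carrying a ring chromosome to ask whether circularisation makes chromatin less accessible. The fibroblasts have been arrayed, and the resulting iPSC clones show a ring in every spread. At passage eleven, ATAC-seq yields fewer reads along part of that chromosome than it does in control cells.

Missing DNA also yields fewer reads. Rings can break and lose segments during iPSC culture while remaining recognisable under the microscope, so neither the fibroblast profile nor the spreads establish how much template was present.

Array each clone's DNA from the harvest used for ATAC-seq. Calculate mean copy number from each segment's log2 ratio L as C = 2 × 2^L, calibrating against known regions. Divide normalised read counts by C/2 before interpreting accessibility. The evidence for this instability comes from few human donors, and the matched arrays will show whether these mouse clones share it.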